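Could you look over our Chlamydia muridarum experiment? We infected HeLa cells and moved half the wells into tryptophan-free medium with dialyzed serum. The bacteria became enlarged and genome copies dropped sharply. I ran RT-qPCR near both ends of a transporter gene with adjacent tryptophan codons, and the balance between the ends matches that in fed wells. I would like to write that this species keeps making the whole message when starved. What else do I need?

You need a treatment shown to cause polarity, the loss of downstream RNA. In C. trachomatis, medium withdrawal can induce trpRBA about 100-fold and cause persistence while leaving the responsive gene ytgCR unpolarized. Your enlarged bacteria and low genome counts therefore cannot validate this negative. Leftover host tryptophan may keep enough tRNA charged, although that is an inference.

1. Repeat with replete medium, tryptophan-free medium plus vehicle, and tryptophan-free medium plus indolmycin, which blocks tryptophanyl-tRNA charging. Start at 120 µM.
2. Confirm with titrated interferon-gamma in human cells that respond by degrading tryptophan.
3. Flank the codons with primer pairs of 95–105% efficiency, and compare 2^(Ct5′ − Ct3′) across arms.
4. In the same RNA, require ytgD:ytgA, and preferably the ratio within ytgCR, to fall below fed values. A tryptophan-free gene should hold steady.

These conditions rest on limited work in serovar L2, so check the codons in your orthologs and pilot the timing and controls. For now, write only that no polarity was detected under medium-only limitation.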